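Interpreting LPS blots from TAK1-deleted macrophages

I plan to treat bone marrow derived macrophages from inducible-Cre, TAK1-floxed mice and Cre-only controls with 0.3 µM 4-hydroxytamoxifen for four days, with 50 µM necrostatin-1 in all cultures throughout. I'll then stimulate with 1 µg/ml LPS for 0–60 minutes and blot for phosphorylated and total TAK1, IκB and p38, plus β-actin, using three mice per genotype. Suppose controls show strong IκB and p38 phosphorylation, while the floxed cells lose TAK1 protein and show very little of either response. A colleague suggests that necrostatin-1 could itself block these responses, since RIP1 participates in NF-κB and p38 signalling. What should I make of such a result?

Let's put the two cultures side by side. Both receive 50 µM necrostatin-1 for four days, and both have activated Cre. To explain the missing bands, the inhibitor would have to remove most of the response, yet our controls respond strongly at that same dose. This fits the mechanism: necrostatin-1 inhibits RIP1 kinase activity, whereas RIP1 supports NF-κB mainly as a scaffold. Moreover, early LPS signalling runs largely through MyD88 and TRAF6, which do not need RIP1.

Next we ask whether protection runs out, leaving the deleted cells too damaged to respond. Near-complete signal loss would require most of the sampled cells to be affected. With the inhibitor present throughout, that is unlikely if the monolayers remain intact and actin and total p38 are comparable. Our time course also covers the usual peaks at roughly 5 to 30 minutes, and 1 µg/ml LPS is saturating, so weak stimulation is no explanation. Retained total IκB would further confirm that the pathway stayed off.

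We should read the result as showing that TAK1 is required for most early LPS-induced IκB and p38 phosphorylation in these macrophages under these conditions. The responsive, necrostatin-treated controls already answer your colleague's objection.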